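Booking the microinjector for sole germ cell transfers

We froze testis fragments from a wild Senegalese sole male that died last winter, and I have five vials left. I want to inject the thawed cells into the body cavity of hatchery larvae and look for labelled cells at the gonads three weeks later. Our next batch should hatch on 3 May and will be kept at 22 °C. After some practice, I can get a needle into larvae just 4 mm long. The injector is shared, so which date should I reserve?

Best answer: Reserve 13 May, with a spare day on each side. Your larvae will then be ten days old, about 5.2 mm long and just entering metamorphosis, which is the stage you want.

Being able to inject a 4 mm larva does not make it a good host. Its immature immune system sounds like an advantage, but going that early can cost you more than half your positives. Expect donor cells in the gonadal region of roughly a quarter of surviving fish injected as metamorphosis starts, against about a tenth or fewer for those injected well before it or near its end. Very young larvae also tend to die more often even without injection.

Look at a sample daily as your booking approaches, and thaw only when the fish are ready. An eye that has begun to move is fine, but pass over fully settled animals.

The evidence for the exact day is limited. If you can spare cells, inject small groups slightly earlier and later, and score each after three weeks.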